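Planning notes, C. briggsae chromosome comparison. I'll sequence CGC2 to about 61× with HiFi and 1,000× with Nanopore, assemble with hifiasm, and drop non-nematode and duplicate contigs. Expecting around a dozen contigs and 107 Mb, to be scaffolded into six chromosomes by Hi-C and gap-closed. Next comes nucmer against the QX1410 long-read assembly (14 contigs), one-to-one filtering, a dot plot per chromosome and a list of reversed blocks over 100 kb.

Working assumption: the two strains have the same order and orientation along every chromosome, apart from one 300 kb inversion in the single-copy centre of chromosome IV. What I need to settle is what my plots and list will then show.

Nucmer finds exact matches on both strands and extends clusters of them into alignments. One-to-one filtering removes most competing repeat matches. Sequence in the same order and orientation then plots as a rising diagonal, while an inverted segment aligns to the opposite strand and slopes the other way. Whole-chromosome orientation is arbitrary, so I'll orient each CGC2 scaffold to match QX1410 before plotting.

Could a piece placed backwards in either assembly add a false inversion or cancel the real one? Scaffolding errors flip whole contigs. With about 12 and 14 contigs over six chromosomes, there are only about six and eight joins, and contigs average roughly 8 to 9 Mb, a size Hi-C orients well. A 300 kb scaffolding flip would require that segment to be its own contig, which is very unlikely in a single-copy chromosome centre. A flip within a contig would generally require flanking inverted repeats too long for the reads to resolve. Here the region should lie well inside one long-read contig in each strain, with many reads crossing both boundaries. Misorientation is too unlikely to change the prediction.

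Chromosomes I, II, III, V and X should each show one essentially continuous forward diagonal. Small gaps and stray dots will occur, mostly in the repetitive, divergent arms, without forming reversed blocks over 100 kb.

Chromosome IV should show the same diagonal, interrupted near its centre by a short segment of opposite slope, then resuming on the original line. At roughly 2% of the chromosome's length, it will be clearest in a zoomed panel.

The list should contain one reversed block of about 300 kb in central IV, after merging any adjacent reverse alignments split by indels. Its ends give the approximate inversion breakpoints.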